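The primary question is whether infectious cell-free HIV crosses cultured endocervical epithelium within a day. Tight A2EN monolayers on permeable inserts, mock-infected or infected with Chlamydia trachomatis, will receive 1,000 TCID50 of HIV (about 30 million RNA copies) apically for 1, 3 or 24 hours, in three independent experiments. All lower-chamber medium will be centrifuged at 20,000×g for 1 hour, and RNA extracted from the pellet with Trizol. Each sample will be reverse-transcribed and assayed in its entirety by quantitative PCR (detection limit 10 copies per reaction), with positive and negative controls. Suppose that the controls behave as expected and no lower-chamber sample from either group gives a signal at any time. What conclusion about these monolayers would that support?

The inoculum contains about 30,000 RNA copies per TCID50, and this ratio determines whether meaningful infectious virus could hide below the detection limit. Because each sample is assayed whole, the 10-copy limit corresponds to about one three-millionth of the input, or 1/3,000 of a TCID50. Even if pelleting, extraction and reverse transcription together recovered only a tenth of the RNA, we would detect roughly 100 copies, or 1/300 of a TCID50. A few stray virions could be missed, but an infectious dose would bring thousands of times more RNA than the assay requires. Hiding one would take extraordinary selection for infectious particles, which we have no reason to expect.

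Uniformly negative samples with valid controls will therefore support the conclusion that infectious cell-free HIV does not cross these A2EN monolayers in any meaningful amount within 24 hours at this dose. We will report that they are an effective barrier whether mock-infected or infected with Chlamydia trachomatis, with recovered RNA below 10 copies per sample at 1, 3 and 24 hours.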